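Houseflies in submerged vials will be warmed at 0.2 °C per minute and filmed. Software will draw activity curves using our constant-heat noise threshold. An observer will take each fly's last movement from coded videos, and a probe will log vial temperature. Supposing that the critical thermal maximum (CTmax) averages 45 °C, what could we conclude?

Comments: A detection threshold is moving between assays. Where the final signal above it defines an endpoint, one stray signal can postpone that endpoint. Software that scores constant-heat knockdown early can thus overestimate CTmax on a ramp, probably because bubbles or flicker register after coma.

That requires the software to choose the endpoint. Here a person watches the fly itself, and the threshold affects only the curves. You could conclude that these flies stop moving at about 45 °C at this heating rate.

1. Match each observed endpoint to the logged temperature.
2. Calculate the mean and confidence interval.
3. Report CTmax unadjusted, with the ramp rate.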